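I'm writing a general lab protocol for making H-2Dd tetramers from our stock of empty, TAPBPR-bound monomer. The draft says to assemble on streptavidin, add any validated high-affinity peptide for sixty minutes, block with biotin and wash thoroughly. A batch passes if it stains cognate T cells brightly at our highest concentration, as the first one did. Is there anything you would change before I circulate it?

I would change the incubation and the pass criterion. Sixty minutes is too short for even good peptides to clear TAPBPR from H-2Dd, and thorough washing removes only what has already come off. Such batches can look bright at saturation while having an EC50 around 2.5 times too high.

Specify overnight loading at 4 °C, using ten peptide molecules per MHC monomer. Don't offer heat or extra peptide as a shortcut. Follow with tenfold excess biotin for one hour at room temperature, then wash each specificity separately with roughly 1,000 volumes of PBS over a 100 kDa membrane.

Make passing depend on SDS-PAGE of the washed tetramer. TAPBPR should appear at 45–50 kDa in a no-peptide lane and be absent from the batch. If it lingers, users should check binding, incubate longer and repeat the wash. Then require a dilution series against refolded and irrelevant-peptide reagents, particularly as little is known about variation between peptides. Approved batches keep for up to three weeks at 4 °C.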